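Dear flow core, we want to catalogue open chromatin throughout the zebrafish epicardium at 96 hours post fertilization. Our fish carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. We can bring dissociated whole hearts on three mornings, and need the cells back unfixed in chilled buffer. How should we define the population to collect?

With two labels, it's tempting to make one an automatic disqualification. But a definition that some real members fail can quietly select by location. Neuroscientists who require the marker gephyrin at inhibitory synapses lose proportionally more on cell bodies than on dendrites.

For you, the risky condition is "no mCherry". Some ventricular epicardial cells in these fish are weakly red, for reasons nobody has established. Rejecting them would deplete ventricular epicardium, probably enrich the outflow tract, and could cost you ventricular enhancers.

Before booking, please count double-positive cells by region in single confocal sections of intact 96-hour hearts. Bring nonfluorescent and single-colour hearts for setting gates. If imaging places those cells in the epicardium, we'll collect live EGFP-positive singlets, dim red ones included, and compare our double-positive fraction with yours.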